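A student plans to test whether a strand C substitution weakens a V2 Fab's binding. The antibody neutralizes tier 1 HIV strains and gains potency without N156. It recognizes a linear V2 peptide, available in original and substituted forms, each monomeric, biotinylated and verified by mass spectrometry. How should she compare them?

Avidity often distorts such comparisons, but a Fab has only one binding site.

A subtler issue is that weak binding can reflect an obstructed site. On closed Env trimers, antibodies with this profile may be blocked by adjacent protomers and appear only on detached ones, as though they split the trimer. There, deleting the N156 glycan can reveal intact complexes, probably by favoring an occluded-open arrangement.

Such obstruction needs neighboring subunits, and a monomeric peptide has none. There is no apex to open, so an ordinary binding assay will answer her question.

She should load the two peptides at equal, low density on streptavidin sensors, apply the same Fab dilution series, subtract a blank sensor and fit the affinities. Weaker binding can be attributed to the substitution.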